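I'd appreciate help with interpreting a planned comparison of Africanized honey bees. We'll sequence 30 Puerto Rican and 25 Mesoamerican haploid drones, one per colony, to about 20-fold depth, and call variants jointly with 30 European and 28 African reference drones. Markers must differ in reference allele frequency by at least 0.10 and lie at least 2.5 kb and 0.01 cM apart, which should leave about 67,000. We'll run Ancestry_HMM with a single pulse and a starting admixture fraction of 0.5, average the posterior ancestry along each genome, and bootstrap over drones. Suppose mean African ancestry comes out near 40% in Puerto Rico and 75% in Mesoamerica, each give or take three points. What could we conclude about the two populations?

I first wonder whether the honey bee's very high recombination rate leaves ancestry tracts too short to detect. Roughly 225 Mb at 20 cM/Mb gives 4,500 cM, so 67,000 markers fall about 0.07 cM apart. After roughly 30–60 generations of admixture, tracts should typically span a few centimorgans, each holding dozens of markers. Haploid drones sequenced to 20-fold depth also give confident alleles without phasing, so resolution looks adequate.

Next I consider whether the 0.5 setting pulls the estimates towards itself. It acts as a prior and can influence short or weakly informative tracts. However, changing it to 0.75 shifts the prior odds only threefold, whereas dozens of informative markers will often supply odds of a hundredfold or more. I would expect a bias of roughly a few points, which the bootstrap would not capture, against a 35-point gap. Since the estimates lie on opposite sides of 50%, that pull would also narrow the difference.

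I would conclude that both populations are admixed, with the sampled Puerto Rican bees mostly European, at about 40% African relative to these references, and the Mesoamerican bees mostly African, at about 75%. The difference is convincing, although these averages alone cannot distinguish founder effects, later European gene flow and selection as its cause.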